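An enzymologist would naturally assume that filtering out an enzyme ends its reaction. Yet after an epimerase, which interconverts sugar isomers, is filtered away, a second enzyme can appear to consume three isomers while accepting only one. Traces of epimerase probably keep converting the others. Nominal removal, in other words, can leave enough catalyst for a conspicuous effect.

**Exercise**

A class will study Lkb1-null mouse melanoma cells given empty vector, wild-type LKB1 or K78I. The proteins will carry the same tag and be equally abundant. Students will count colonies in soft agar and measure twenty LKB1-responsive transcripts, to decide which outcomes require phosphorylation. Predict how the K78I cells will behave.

**Solution**

The design equates an impaired enzyme with an absent one. Wherever a little catalysis goes a long way, that equation makes dependent outcomes look independent. Mutation here replaces filtration, and the transcripts may respond to a remnant as the isomers do. Students could then wrongly invoke scaffolding. Better purification could remove an epimerase, but here a different mutation is needed.

The analogy cannot say which outcomes will return. K78I reportedly has about 10% activity, and in colorectal tumours it looks null for growth while restoring transcription and anti-PD-1 sensitivity, probably because they demand less. Tentatively predict a similar split in melanoma. To settle it, include equally expressed D194A and confirm its inactivity with a phospho-AMPK assay sensitive below 10%. If the transcripts need only slight activity, D194A should resemble empty vector while K78I approaches wild type.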